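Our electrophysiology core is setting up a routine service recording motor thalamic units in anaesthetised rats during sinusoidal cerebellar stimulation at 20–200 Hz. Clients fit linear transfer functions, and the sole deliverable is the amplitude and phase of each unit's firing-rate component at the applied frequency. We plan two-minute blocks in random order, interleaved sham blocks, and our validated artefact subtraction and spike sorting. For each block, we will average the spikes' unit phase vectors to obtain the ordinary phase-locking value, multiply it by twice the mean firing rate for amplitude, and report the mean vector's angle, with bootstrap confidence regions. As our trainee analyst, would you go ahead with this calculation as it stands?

Let's write down what the calculation returns. With N spikes in a block of length T, the mean phase vector is the sum of the unit vectors divided by N, and the mean rate is N/T. Multiplying by twice the rate cancels N and leaves 2/T times the sum, which is exactly the spike train's Fourier coefficient at the stimulus frequency. For a rate r + A cos(ωt − φ), its expectation has length A and angle φ, just what a linear transfer function needs.

What else could produce that vector? Residual artefact, or spikes missed at one stimulus phase, would mimic modulation, but these are the failures that the validated subtraction and sorting address. Slow anaesthetic drift has little power at 20–200 Hz, while random ordering and interleaved shams keep it from masquerading as frequency dependence. Spontaneous rhythms are not locked to the stimulus and tend to average away. An incomplete final cycle is negligible among at least 2,400 cycles.

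Finite spike counts also give a nonzero length by chance. For an illustrative Poisson unit firing at 10 spikes per second, the root-mean-square floor is 2√(r/T), about 0.6 spikes per second. Thalamic bursting can raise that, but the shams show the actual floor. The complex coefficient itself is unbiased, and a weak response will have a confidence region that includes the origin, telling the client that its phase is undetermined.

Could a real response give us no vector? A unit firing at two opposite phases would cancel, and so could one whose phase wanders through the block. That would matter if we were claiming to detect every form of entrainment. But such a unit really has little coherent component at the applied frequency, so a small amplitude is the correct value for our sole deliverable.

None of these poses a material risk to the quantity the clients have asked for, and we should go ahead with the calculation as it stands.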